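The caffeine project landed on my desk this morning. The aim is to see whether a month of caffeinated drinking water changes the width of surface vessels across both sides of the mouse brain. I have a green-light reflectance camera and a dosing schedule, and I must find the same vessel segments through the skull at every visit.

Any segment beneath a hardened bubble is lost for good, and ordinary cyanoacrylate or methacrylate may set before I notice one. UV-curable NOA61 lets me look first. My order will be adhesive, coverslip, edge filling, bubble removal under the scope, eye shields and finally the lamp.

Soaking the skull won't help. EDTA makes no measurable difference to visible vessels, and urea/detergent would probably leave me with haze mid-experiment.

Since this approach hasn't worked equally well everywhere, I'll count traceable segments each week in a few undosed mice before starting.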